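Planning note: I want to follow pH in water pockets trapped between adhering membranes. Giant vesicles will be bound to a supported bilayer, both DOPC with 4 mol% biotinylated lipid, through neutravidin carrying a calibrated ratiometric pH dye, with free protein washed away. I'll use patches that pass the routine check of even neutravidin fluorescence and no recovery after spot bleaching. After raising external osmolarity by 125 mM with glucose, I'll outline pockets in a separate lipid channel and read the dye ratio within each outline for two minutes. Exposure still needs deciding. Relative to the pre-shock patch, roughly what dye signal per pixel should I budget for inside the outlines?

The dye reports from wherever neutravidin sits, so pocket brightness depends on what happens to that protein when the membranes separate. Raising external osmolarity draws water from the vesicle, and some collects in blisters within the contact. Neutravidin bridges a gap of only a few nanometres and cannot span a visible pocket. The bridges must either move aside, taking the dye with them, or detach on one side, leaving dye on a pocket wall.

Even fluorescence and absent bleach recovery might suggest that the protein will stay put, giving roughly the pre-shock signal. However, those checks describe an unstressed patch. At 4 mol% biotinylated lipid and about 0.7 nm² per lipid, each facing leaflet offers one biotin per 18 nm², enough to crowd neutravidin nearly to close packing. Crowding can suppress diffusion without fixing the anchors, which still sit in fluid DOPC and can be dragged by an advancing pocket edge.

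Dense packing does limit the room for displacement, so some bridges may instead fail by lipid extraction or unbinding and leave label behind. The stated facts do not fix that fraction. Wherever bridges are swept aside, little can replace them, because free protein has been washed away. An outline drawn in the lipid channel could then enclose a real pocket containing almost no sensor. Light blurred inward from the bright surrounding contact would still yield a plausible ratio, but it would describe the adhered rim. Longer exposure would collect more of that contamination too.

No dependable fraction of the pre-shock signal can therefore be budgeted, and the interiors may be close to background. The risk of measuring the rim instead of the pocket is large enough to change the probe. Put the ratiometric dye on a non-bridging lipid facing the gap, calibrate it in that membrane, and set exposure from the centres of well-resolved pockets in a pilot shock.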